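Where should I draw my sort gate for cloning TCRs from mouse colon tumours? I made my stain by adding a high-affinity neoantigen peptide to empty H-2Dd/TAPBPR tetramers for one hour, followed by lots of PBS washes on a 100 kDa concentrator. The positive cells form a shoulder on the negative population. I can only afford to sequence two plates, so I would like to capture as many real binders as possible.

Remake the tetramer with overnight loading at 4 °C, using peptide at ten times the molar amount of MHC monomer, before choosing any gate. High affinity doesn't make chaperoned H-2Dd load quickly. After an hour, TAPBPR is still attached and stays in your concentrator however much you wash. Expect that to cost around half your staining potency or more, depending on the peptide, which could contribute to your shoulder.

Check the washed product on SDS-PAGE next to unloaded stock. When the 45–50 kDa TAPBPR band is absent, titrate and gate against an irrelevant-peptide tetramer.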